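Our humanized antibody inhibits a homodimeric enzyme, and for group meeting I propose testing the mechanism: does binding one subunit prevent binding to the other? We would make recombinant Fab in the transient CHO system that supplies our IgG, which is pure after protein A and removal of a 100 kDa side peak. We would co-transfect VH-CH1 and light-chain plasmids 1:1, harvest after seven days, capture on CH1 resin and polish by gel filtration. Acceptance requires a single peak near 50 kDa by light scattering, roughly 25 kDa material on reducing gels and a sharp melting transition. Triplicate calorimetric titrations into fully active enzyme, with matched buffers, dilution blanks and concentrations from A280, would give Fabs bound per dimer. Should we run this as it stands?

The logic of the experiment is good. A monovalent Fab avoids IgG bridging, and one versus two Fabs per dimer would address whether binding at one subunit excludes the other. Matched buffers and blanks deal with spurious heats, while fully active enzyme makes a large dead fraction unlikely. The stoichiometry then rests on whether the A280 in the syringe represents functional Fab.

CH1 capture normally ensures this for two reasons. Free light chains and their dimers do not bind the resin, and heavy chains are usually retained in the cell until a light chain pairs with CH1. The first should hold here, but the IgG side peak raises doubt about the second. A 100 kDa species that binds protein A fits a heavy-chain dimer lacking light chains. Its identity is unconfirmed, but if this heavy chain can be secreted unpaired, its VH-CH1 fragment may also emerge as a homodimer. A 1:1 plasmid ratio would not prevent that.

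Would the acceptance criteria catch it? Such a dimer could bind CH1 resin, would weigh about 50 kDa and would probably co-elute with Fab. It would reduce to roughly 25 kDa chains and could melt sharply. The size difference that lets you clean up the IgG, 100 versus 150 kDa, disappears in the Fab format, so every check could pass on a mixture.

The consequence bears directly on the mechanism. The homodimer would absorb at 280 nm but probably not bind the enzyme, inflating the apparent stoichiometry. A true value of one Fab per dimer would read about 1.4 with 30% inactive protein and two with 50%. You could therefore reject real exclusion between subunits, with all three titrations in agreement.

I would not run it as it stands. Add a light-chain affinity step, kappa or lambda as appropriate, after CH1 capture so that only molecules carrying both chains are retained. Then confirm by non-reducing intact mass spectrometry that the product is the heavy–light heterodimer. With that material, the titrations can proceed as proposed.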